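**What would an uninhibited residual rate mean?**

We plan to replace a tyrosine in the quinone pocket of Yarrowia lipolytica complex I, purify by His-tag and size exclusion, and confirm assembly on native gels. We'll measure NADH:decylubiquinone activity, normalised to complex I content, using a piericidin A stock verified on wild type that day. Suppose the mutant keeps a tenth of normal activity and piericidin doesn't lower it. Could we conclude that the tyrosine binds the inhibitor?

**Best answer**

Most people would ask whether the piericidin had gone off, but your wild-type check covers that.

I'd look at how a bulk change gets attributed to one component. Whatever else changes alongside it is counted too, and the smaller the real contribution, the worse the distortion. Polyamine coatings on carbon nanotubes are overestimated from weight lost on heating, probably because the coated tubes burn as well. A bare-tube blank doesn't reveal it.

For you, the bulk change is NADH oxidation, and the uncounted participant is Yarrowia's alternative dehydrogenase, NDH2. It can accompany complex I through both columns, varies between preparations, and may escape notice on native gels. Since it's insensitive to piericidin, a completely inactive mutant could give exactly your result. You couldn't claim even residual activity.

Assay with 200 µM deamino-NADH, which NDH2 hardly oxidises, with and without 1 µM piericidin. Resistant activity seen only with ordinary NADH points to NDH2. A deamino-NADH rate that's unaffected by piericidin and matches inhibited wild type is background, so don't scale it by content. Consider resistance only if the rate with piericidin clearly exceeds that baseline, and then confirm it by titration.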